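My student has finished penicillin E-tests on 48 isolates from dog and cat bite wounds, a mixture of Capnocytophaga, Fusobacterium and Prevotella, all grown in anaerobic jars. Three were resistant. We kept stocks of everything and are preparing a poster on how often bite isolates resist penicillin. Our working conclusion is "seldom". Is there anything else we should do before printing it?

Hold that conclusion until the 45 susceptible results are confirmed. E-tests often place the penicillin endpoint too low in such organisms, and missing about half the resistance is plausible. Evidence for individual genera is limited, with Capnocytophaga apparently more affected than Prevotella, so examine yours separately.

Run all 48 by agar dilution, with reference strains. Supplement Brucella agar with 5% sheep blood, hemin and vitamin K, and add penicillin in twofold steps bracketing the breakpoint. Deliver roughly 100,000 colony-forming units to each spot and read after 48 hours in the jars, allowing longer only for poor growth on drug-free plates.

Using a single breakpoint, look for at least 90% agreement between methods, both in category and within one dilution. Then divide the resistant isolates that the strips missed by all those resistant on agar. This should not exceed 3%.

Print the agar dilution rate. If the deadline comes first, give three of 48 with its confidence interval, adding that susceptible strip results were unconfirmed and true resistance could be substantially higher.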